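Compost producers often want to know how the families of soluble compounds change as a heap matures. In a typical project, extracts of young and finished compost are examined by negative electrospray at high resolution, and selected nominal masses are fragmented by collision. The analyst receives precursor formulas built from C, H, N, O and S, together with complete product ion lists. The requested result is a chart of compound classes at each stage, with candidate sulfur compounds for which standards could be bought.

A class chart inherits every error in its formulas, so test these first. At m/z 350 and resolving power 350,000, ions less than roughly 1 mDa apart appear as one. Even a symmetrical CHOS peak can thus include a phosphorus or halogen compound. Admitting only losses that suit the formula conceals this and may lead to buying the wrong standards.

After recalibration, take the measured difference between each singly charged precursor and every product in its window, assigned or not. Search these, initially within ±0.2 mDa, against an extensive collection of class-labelled negative-ion losses that extends to P, Cl and F. Tally agreeing and conflicting hits separately, then repeat with decoys and altered tolerances. Persistent conflicts above chance call for reassignment with the implicated elements and a separate chart category for possibly mixed peaks. This inference has not been validated by spiking, so check isotopologues or remeasure at higher resolution before ordering.

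Describe the consistent precursors by the proportions of putative classes among their hits, giving little weight to CO₂ and H₂O. Compare stages using precursors of similar intensity, since stronger peaks collect more matches.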